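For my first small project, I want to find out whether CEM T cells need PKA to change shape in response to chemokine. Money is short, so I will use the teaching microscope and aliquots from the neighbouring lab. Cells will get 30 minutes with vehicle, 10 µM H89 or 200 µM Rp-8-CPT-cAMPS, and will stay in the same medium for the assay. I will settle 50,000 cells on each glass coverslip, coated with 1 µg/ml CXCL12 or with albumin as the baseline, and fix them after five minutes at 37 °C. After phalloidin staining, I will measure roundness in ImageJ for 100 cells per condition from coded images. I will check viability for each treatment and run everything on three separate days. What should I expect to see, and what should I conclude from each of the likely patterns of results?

If PKA is needed, vehicle cells should be less round on CXCL12 than on albumin, and both inhibitors should shrink that gap. CEM cells generally express CXCR4 and respond within minutes, so the timing seems reasonable, and my vehicle pair will reveal a failed coating. Washout cannot hide an effect because the drugs stay in the medium. Viability checks and coded images cover toxicity and my own bias.

However, nothing shows that these borrowed inhibitors actually suppress PKA in my cells. Rp-8-CPT-cAMPS must enter and outcompete cAMP, and 30 minutes may give only partial inhibition, even at 200 µM. H89 enters readily, but at 10 µM it can also inhibit ROCK, which controls cell shape directly. I therefore think an effect of H89 alone is quite plausible. That could mean either that H89 hit another kinase or that the Rp compound missed PKA, and repeating the imaging would not tell me which.

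I will run the experiment as planned, comparing the gap within each treatment and treating days as my three replicates. I will also ask the neighbours for enough phospho-PKA-substrate antibody for one blot of identically pretreated cells, with and without five minutes of CXCL12. If both drugs reduce phosphorylation and shrink the gap, PKA probably contributes. If only H89 shrinks it although both suppress phosphorylation, an off-target effect is likeliest. If cells respond normally despite clear suppression, PKA is probably dispensable for this early change in roundness. A drug that leaves phosphorylation intact tells me nothing about PKA, one that also alters roundness on albumin may be affecting general cell mechanics, and no gap in vehicle cells means the question remains untested.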